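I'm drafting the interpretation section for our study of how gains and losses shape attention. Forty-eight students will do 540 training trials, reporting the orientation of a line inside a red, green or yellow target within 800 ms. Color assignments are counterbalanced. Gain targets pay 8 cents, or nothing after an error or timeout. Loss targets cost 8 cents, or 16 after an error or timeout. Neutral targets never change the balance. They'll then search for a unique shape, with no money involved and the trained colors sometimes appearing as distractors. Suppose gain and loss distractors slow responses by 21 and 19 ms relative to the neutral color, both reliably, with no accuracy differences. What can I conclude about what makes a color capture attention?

Both trained colors slow search relative to the neutral color when money is no longer available. Counterbalancing makes physical salience an unlikely explanation, and the neutral color was also a target, so simply having searched for a color doesn't explain the difference. With no accuracy differences, there is little sign of a trade between speed and accuracy. Slowing could reflect longer dwelling as well as initial capture, but either would be a learned attentional bias.

It is tempting to go on and say that gains and losses both attract attention, whatever their sign. But consider what responding achieves in training. A correct, timely answer to the gain color earns 8 cents instead of nothing. The same answer to the loss color costs 8 cents instead of 16. In both cases success leaves the student exactly 8 cents better off, while for the neutral color it makes no difference.

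Your loss color therefore differs from neutral in two ways, since it predicts losing money and it makes good performance worthwhile. If attention is drawn to signals of important outcomes, good or bad, both colors should distract. If attention is reinforced whenever selecting something improves the outcome, both should also distract, and by similar amounts. Effects of 21 and 19 ms fit either account. Students may well have disliked the loss color, but these data cannot show that this is why it distracted them.

The result does count against priority simply rising with a color's expected earnings, because the loss color pays less than neutral and still interferes more. The 2 ms gap supports neither a gain advantage nor, by itself, true equivalence.

I would write that colors for which fast, accurate responses previously improved the monetary outcome later interfere with search, even when that outcome was always a net loss. Add the one qualification that the benefit of success was identical for gains and losses, so the design cannot establish that association with loss itself produces capture. I am confident in that limit because it follows directly from your payoffs, while the underlying mechanism remains open.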